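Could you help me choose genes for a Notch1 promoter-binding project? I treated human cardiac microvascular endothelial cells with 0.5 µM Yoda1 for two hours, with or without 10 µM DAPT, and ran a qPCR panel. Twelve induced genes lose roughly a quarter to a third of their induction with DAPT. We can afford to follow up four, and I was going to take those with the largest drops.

Hold off on ranking, because all twelve drops could occur without Notch. At this dose, DAPT can cut Yoda1-evoked calcium entry by roughly 30%, which could weaken any calcium-dependent gene. That estimate has little replication, so check your own cells.

1. Cross vehicle and Yoda1 with vehicle, DAPT and 5 µM GI254023X. This ADAM10 inhibitor can block Notch1 cleavage without detectably altering calcium entry.
2. Record fura-2 signals in parallel wells with identical doses and timing. Integrate the baseline-subtracted 340/380 ratio over a fixed window including the sustained phase, then subtract the matching control without Yoda1. The fractional loss is 1 − (inhibitor area / vehicle area).
3. Blot cleaved Notch1 at 30 minutes. Run your panel at two hours with HES1, HEY1 and DLL4 as positive controls, normalising to the shared vehicle group.
4. Shortlist genes that GI254023X also suppresses while calcium stays intact. Both proteases have other substrates, so confirm with NOTCH1 knockdown, checking calcium again.

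Choose your four from the survivors. Set aside genes that respond only to DAPT even though the other treatments remove cleaved Notch1.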